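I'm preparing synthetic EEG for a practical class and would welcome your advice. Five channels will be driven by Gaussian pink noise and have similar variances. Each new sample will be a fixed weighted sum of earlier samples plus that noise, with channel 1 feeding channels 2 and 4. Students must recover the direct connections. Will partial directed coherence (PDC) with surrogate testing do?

Yes. The concern with PDC arises under nonlinear coupling: two quadratic links from one driver can produce many false connections in simulation. Results on that differ among labs, so a generator containing squared terms would deserve its own simulation check and a comparison with partial mutual information on mixed embedding.

Your generator uses only weighted sums, so its coupling is linear, and its channels are Gaussian and similarly scaled. Pink noise doesn't change that. Have the students fit an autoregressive model, compute PDC, and keep links that beat 100 phase-shuffled surrogates at p < 0.05.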